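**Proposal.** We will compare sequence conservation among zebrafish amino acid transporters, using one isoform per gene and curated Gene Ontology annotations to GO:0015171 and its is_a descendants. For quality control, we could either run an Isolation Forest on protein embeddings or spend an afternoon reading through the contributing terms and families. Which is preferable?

**Review.** Membership here depends on a chain of parent categories. One bad link in such a chain admits a whole group, and its members can make one another look normal.

Zebrafish shares its ontology with other species and has many ionotropic glutamate receptors. If admitted, they could cluster, escape the Isolation Forest and have their conservation reported as that of transporters.

Choose the reading, because even curated annotations yield false labels when an is_a link is wrong. In the 2025-03-16 release, GO:0015171 includes glutamate-gated ion channels (GO:0004970), which conduct inorganic ions. Check your release, and require each contributing definition to imply that an amino acid crosses the membrane. Remove failing terms with their descendants, then collect proteins by direct annotation to the rest. The family table should show no glutamate receptors.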